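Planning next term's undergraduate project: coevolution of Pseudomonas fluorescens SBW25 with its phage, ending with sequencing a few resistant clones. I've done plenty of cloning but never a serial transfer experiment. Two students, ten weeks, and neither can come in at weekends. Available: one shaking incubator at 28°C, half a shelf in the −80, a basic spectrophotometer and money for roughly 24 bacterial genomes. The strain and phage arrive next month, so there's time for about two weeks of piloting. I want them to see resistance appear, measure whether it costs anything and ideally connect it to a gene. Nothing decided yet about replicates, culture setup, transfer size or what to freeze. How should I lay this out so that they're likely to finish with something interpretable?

I'd run six populations with phage and six without, for four weeks, with each student handling half of both treatments. Resistance to phi2, assuming that's your phage, usually appears within days, so this leaves plenty of slack.

Use 6 mL of King's B in loosely capped 30 mL universals at 28°C and 200 rpm, since static cultures select for mat formers. Start each pair from a separate colony, with about 10^7 cells and 10^5 phage. Transfer 60 µL every Monday, Wednesday and Friday, and carry a sterile blank. Use the pilot to check that phage survive the weekend gap and that resistant colonies appear. If phage dwindle, try a 5% transfer.

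Freeze the ancestors, the first transfer and then every population weekly in 20% glycerol, which needs only a box or two. Keep weekly filtered phage samples at 4°C, and spot them on ancestral lawns to confirm persistence and catch contaminated controls.

Allow week 1 for training, 2 to 5 for transfers, 6 for isolating clones and 7 for DNA submission, leaving the rest for fitness assays and writing. Streak clones twice to remove phage, and score about ten per population across a dried line of ancestral phage. Testing against early and late phage as well will reveal coevolution.

Measure cost by competing clones against a marked ancestor, such as SBW25-lacZ, mixed 1:1 for 24 to 48 hours without phage, in triplicate. Request that strain now. Growth curves are a workable fallback but miss small costs. Either way, compare with the phage-free lines and treat populations as the replicates.

Sequence the ancestor, five control clones, and one early and two final resistant clones per phage population, making 24. Send the ancestor and early clones by week 4 as insurance against delays. Early clones should carry few mutations, so breseq hits in the same gene across populations, probably in LPS synthesis, will give the students their clearest link.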